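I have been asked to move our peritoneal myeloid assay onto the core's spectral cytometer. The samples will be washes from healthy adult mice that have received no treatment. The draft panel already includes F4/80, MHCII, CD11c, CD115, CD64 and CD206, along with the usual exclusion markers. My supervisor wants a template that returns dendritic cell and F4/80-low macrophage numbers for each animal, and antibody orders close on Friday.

Most people would start by labeling everything CD115+ a macrophage, with CD64 as backup. That would hide dendritic cells in my macrophage total, because the F4/80-low MHCII+ cells bearing both CD115 and CD11c are a mixture. CD64 cannot resolve them and CD206 leaves overlap, however good the unmixing is.

So I need to order anti-RELMα. I will surface-stain on ice, fix, permeabilize and then add it, taking the cutoff from a fluorescence-minus-one tube handled the same way.

After excluding other lineages, F4/80-high cells and monocytes, the template will sum the F4/80-low MHCII+ gates as follows. Macrophages are all CD115+ CD11c− cells plus the RELMα+ double positives. Dendritic cells are CD115− CD11c+ cells plus the RELMα− double positives. Each animal gets its own measured split, and any Ly6C+ events in that last gate get flagged as likely monocyte-derived.

The dendritic identity is a population-level inference from limited work in resting mice. Anyone using my template on treated animals should first check CCR2 or Flt3L dependence.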